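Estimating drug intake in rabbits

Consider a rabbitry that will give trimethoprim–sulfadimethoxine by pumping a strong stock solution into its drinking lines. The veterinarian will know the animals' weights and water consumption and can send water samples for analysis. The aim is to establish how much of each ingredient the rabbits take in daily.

Most people would measure sulfadimethoxine and apply the labelled ratio. However, sulfadimethoxine can arrive near target with most of the trimethoprim missing, inflating the inferred dose more than tenfold. This is known from one product in one lamb water system and should be checked for in rabbitries. Precipitation is suspected but unproven. Sample several drinkers before daily stock replacement and 1, 4, 8 and 12 hours later. Assay both drugs, multiply each concentration by consumption per kilogram, and list any drug left unmeasured as not determined.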